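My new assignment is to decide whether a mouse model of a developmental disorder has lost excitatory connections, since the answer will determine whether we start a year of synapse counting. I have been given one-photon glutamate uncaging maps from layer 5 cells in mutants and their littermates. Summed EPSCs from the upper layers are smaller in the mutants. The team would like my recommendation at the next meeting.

I can't call this lost wiring yet. Uncaging also recruits fast parvalbumin interneurons, which seem to suppress presynaptic excitatory spikes, unevenly across layers. Stronger inhibition in mutants could therefore shrink their maps with every connection intact. I'll recommend remapping both genotypes with and without halorhodopsin silencing of these interneurons, from 7 ms before each flash to 60 ms after. That avoids the epileptiform activity of GABA-A blockade. Given comparable opsin coverage, a gap that closes points to inhibition. A gap that persists makes synapse counting more worthwhile, although silencing is incomplete.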